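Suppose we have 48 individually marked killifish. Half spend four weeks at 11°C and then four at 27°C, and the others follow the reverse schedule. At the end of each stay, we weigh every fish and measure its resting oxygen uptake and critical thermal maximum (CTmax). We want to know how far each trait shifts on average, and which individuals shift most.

Begin with what produces each reading. Let a fish's CTmax be C in the cold and W in the warm, absent any earlier treatment. Its plasticity is P = W − C.

Earlier cold appears to leave warm readings unchanged. Earlier warmth and testing, however, can leave a residue h, roughly 1°C after a month of cold. Therefore:

- A cold-first fish yields W − C = P.
- A warm-first fish yields W − (C + h) = P − h.
- Equal groups average to mean P − h/2.

Counterbalancing thus only halves the bias, and it makes identical fish differ by h. For mass-corrected metabolism, plasticity is log2(warm/cold). Warm history multiplies the cold rate by some k below one, inflating plasticity by −log2(k).

The procedure follows from this asymmetry.

1. Avoid h by testing everyone cold first, then after four weeks warm. Constant-temperature controls reveal time and retesting effects.
2. If both orders are needed, shrink h with six to eight weeks of cold after warmth. Check for a plateau using different, identically treated spares on each date.
3. Measure metabolism before CTmax, and minimize warm trials ahead of cold readings.
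4. With both orders in hand, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`. Log metabolism and add replicated tanks. Omit period, which duplicates the interaction.
5. Contrast orders at each temperature with confidence intervals. A cold-only gap suggests h is present, so estimate the mean response from first-period readings.
6. Compare individuals within orders, and confirm conclusions in both.
7. Model the two variances separately if they differ. When cold readings vary more, the vulnerable measurement dominates P.

The asymmetry rests on one species, time effects remain possible, and the precautions are untested. Letting some warm-first fish skip their warm trial helps distinguish heat hardening from slow acclimation.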